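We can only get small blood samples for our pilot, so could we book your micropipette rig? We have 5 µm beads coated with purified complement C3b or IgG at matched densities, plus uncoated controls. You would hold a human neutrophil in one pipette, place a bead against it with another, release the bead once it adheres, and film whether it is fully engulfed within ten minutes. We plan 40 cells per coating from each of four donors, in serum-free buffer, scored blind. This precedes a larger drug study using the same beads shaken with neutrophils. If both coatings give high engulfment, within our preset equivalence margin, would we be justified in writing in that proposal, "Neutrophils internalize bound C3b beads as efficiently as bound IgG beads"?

Matched densities, blind scoring and uncoated beads cover ligand dose, scorer bias and nonspecific uptake. Serum-free buffer limits stray opsonins, and the word "bound" properly excludes differences in capture. Engulfment should take a few minutes, so a ten-minute endpoint could hide a speed difference, though that is tolerable if efficiency means the fraction internalized.

But is a bound bead on my rig equivalent to one in a shaken tube? IgG receptors trigger ingestion directly. C3b binds mainly CR1, which on resting neutrophils supports attachment much better than ingestion, with uptake rising once the cell is activated. I would be aspirating each cell against glass and pressing a bead onto it, then leaving the contact undisturbed. That could supply the priming and sustained contact that C3b needs and IgG largely doesn't. Both coatings could score high with me while C3b beads mostly stay outside in suspension. Uncoated beads wouldn't expose this, because the assisted uptake would still depend on C3b.

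Then there is time. Eighty cells at ten minutes each is about 13 hours per donor, before controls. Even stopping at engulfment, I'd expect six hours or more with handling. Neutrophils change their activation state over that span. Alternating coatings would balance cell age, but wouldn't remove an effect that helps C3b selectively.

So equivalence would hold for pipette-held cells, while the proposal's sentence would be taken to cover the shaken cells on which the drug study depends.

Does the small sample force us onto the rig? One millilitre of blood should yield roughly a million neutrophils. Three bead types in duplicate at 50,000 cells per small tube need only 300,000, and could all be run fresh within an hour.

I wouldn't write that sentence from pipette data or book the rig for it. I'd run a miniature shaken assay on the four donors, stop it at ten minutes, stain external beads, and apply the equivalence margin to the internalized fraction of cell-associated beads.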